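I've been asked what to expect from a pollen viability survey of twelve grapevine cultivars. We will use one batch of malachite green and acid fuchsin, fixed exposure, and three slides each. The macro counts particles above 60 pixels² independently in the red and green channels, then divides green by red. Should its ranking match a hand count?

Drifting stain or brightness is the obvious worry, but one batch and fixed exposure should cover it.

What bothers me is that nothing tests what a particle is. When shape alone confers identity, unrelated things get promoted to the structure of interest. I remember this from gel imaging, where stray matrix droplets inside pores are treated as walls, making the pores measure too small.

My equivalent is the small fuchsin-positive blob, probably extruded cytoplasm, that accompanies viable grains in certain cultivars. It appears in green only, so my error runs upward. One counted blob per five viable grains would turn 60% into 72%, and all three slides could agree. I should expect any affected cultivars to score too high and possibly outrank better ones.

So I need two minimum areas. I'll measure hand-classified grains and blobs across the cultivars, keep the red minimum below the smallest aborted grains, and raise green to just below the viable grains of the smallest-grained cultivar. That loses no aborted grains, since red counts them. Then I'll compare automatic and manual percentages within each cultivar before ranking anything.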